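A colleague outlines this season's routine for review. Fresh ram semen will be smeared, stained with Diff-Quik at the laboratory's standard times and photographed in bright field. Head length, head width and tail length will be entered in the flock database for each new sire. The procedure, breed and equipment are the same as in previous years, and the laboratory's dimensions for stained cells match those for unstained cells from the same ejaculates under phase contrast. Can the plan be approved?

Keep the established Diff-Quik schedule and measure the new sires with it. The deciding detail is that this preparation gives the same dimensions as unstained cells from the same ejaculates.

A reviewer has reason to look for that detail. In fresh Russian sturgeon semen, standard or one-minute Diff-Quik swells sperm heads so that they measure too large, and cutting the steps to five seconds leaves tails barely visible. The full Spermac protocol is the starting point for measuring both in that fish. In other animals, the choice rests on whether the usual stain agrees with unstained sperm.

Here it does, for heads and tails alike, in the species and type of sample that will be measured. The plan introduces no freezing, new fixation or altered timing that would call for another comparison. Changing kits would correct no evident error and would make the new entries harder to compare with the existing database.

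Calibrate the camera as usual, stain at the normal times and record the three dimensions. The plan is approved as written.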